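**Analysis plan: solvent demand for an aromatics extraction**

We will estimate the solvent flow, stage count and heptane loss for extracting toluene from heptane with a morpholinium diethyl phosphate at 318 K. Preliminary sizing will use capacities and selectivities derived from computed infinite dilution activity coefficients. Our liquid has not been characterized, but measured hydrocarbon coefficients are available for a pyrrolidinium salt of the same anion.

Heptane solubility scales roughly as 1/γ∞, so COSMO-RS at BP-TZVPD-FINE, which inflates alkane coefficients about tenfold, would hide most of the loss. We will provisionally use the cheapest level, BP-SVP-AM1, which underestimates alkane coefficients less than BP-TZVP does.

Because reports conflict, we will test all three against the pyrrolidinium data on the ion-pair basis. Each solute family gets the level with the smallest root mean square of ln(predicted/measured). We will then repeat the sizing with each coefficient doubled and halved to see whether the design survives.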